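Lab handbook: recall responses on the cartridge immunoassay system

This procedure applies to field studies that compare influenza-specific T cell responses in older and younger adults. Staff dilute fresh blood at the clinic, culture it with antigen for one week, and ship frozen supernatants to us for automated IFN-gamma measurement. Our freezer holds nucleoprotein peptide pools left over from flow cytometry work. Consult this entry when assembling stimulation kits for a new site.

1. Pack low-endotoxin recombinant nucleoprotein for use at 5 µg/mL. Peptides can give falsely negative results after a week in whole blood, probably because they degrade, and no analyzer can correct that.
2. Save the pools for overnight stimulation or isolated mononuclear cells, where they are more dependable.
3. Verify this locally, since evidence is sparse and laboratories differ. Test a known antigen in both forms, overnight and for seven days, using sensitized and unexposed donors. If peptides work only overnight, suspect the format before concluding that anyone lacks memory.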